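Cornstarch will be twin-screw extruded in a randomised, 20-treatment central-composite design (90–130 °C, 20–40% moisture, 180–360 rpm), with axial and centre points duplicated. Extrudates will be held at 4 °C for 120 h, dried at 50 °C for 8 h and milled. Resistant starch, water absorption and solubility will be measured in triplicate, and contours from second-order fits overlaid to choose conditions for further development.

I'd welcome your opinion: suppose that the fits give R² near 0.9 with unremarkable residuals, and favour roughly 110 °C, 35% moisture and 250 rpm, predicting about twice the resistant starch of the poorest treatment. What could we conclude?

You could reasonably take 110 °C, 35% moisture and 250 rpm forward as a good operating region, expecting roughly twice the resistant starch of the poorest treatment under this storage and drying schedule.

Could a quadratic from only 20 treatments mislead? That is a normal size for three factors and ten coefficients, and the replicated points provide an estimate of error. A serious misfit would probably leave patterned residuals, and the chosen settings lie inside the tested ranges, so you are interpolating. The result also makes physical sense, since ample moisture favours gelatinisation and subsequent amylose retrogradation. Report the predictions with their intervals, and let the first development batch serve as routine confirmation.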